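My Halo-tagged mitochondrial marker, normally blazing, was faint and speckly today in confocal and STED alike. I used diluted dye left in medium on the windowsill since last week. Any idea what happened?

The dye has most likely gone off. A week of daylight can bleach the fluorophore, while warm medium, especially with serum, encourages degradation, aggregation and microbial growth. Dilute dye also sticks to the tube. Less usable ligand explains the faintness, and aggregates or sparse labelling explain the speckles. Seeing it in confocal too argues against a STED alignment problem.

For the next attempt:

1. Discard the old solution and thaw a fresh DMSO aliquot.
2. Dilute it into warm medium just before use and mix well. Use your usual concentration, or start at 100 to 200 nM for JF646 or SiR Halo ligands.
3. Label a fresh dish for 30 minutes at 37 °C. Bleached ligand can still bind irreversibly, so today's cells may have blocked tags and relabel poorly.
4. Wash three times, leave in dye-free medium for 15 to 30 minutes, and check in confocal at your usual settings.

If the bright network returns, you're done. Otherwise, split the remaining possibilities by staining a sister dish with about 50 nM MitoTracker in a separate colour:

1. If the mitochondria look normal but Halo is still faint, suspect the dye stock or lost expression. Try another Halo ligand or a known good Halo line. If expression has dropped, thaw an earlier passage or repeat the transfection.
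2. If the mitochondria are fragmented in both channels, the cells are stressed. Start a fresh culture in new medium and check for contamination.
3. If a previously bright reference slide is also dim in the Halo channel, check the excitation power, detection window and pinhole, then ask the facility to look.

Store the stock at −20 °C in small, single-use aliquots of anhydrous DMSO, protected from light, and let each warm up before opening to keep moisture out. Avoid rescuing faint samples with more laser power, as this mostly adds bleaching and mitochondrial damage.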